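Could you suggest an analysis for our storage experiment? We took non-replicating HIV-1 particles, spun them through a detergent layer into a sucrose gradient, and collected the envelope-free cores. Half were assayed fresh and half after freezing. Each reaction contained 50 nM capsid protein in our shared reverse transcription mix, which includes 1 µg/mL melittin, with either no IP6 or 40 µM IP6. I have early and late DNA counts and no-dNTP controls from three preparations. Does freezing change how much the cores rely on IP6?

Calculate the IP6 response within each preparation, keeping its fresh and frozen halves paired. You can use the counts you already have.

A melittin dose this low would matter for enveloped particles. At your input, less than about 2.5 µg/mL can permit late DNA synthesis without added IP6, perhaps because remaining membrane supports the capsid, although the evidence is thin. Your cores lost their envelopes before they reached the mix, so there is no reason to titrate melittin.

1. Check each count against its no-dNTP control.
2. For each half, divide late copies with IP6 by late copies without it. A denominator at background makes that ratio a lower bound, and two lower bounds cannot be ranked.
3. For measurable ratios, calculate log(frozen ratio) − log(fresh ratio) in each preparation. Report the mean and confidence interval, which may be wide with three pairs.
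4. Plot the early and late counts alongside the ratios.

A consistently larger ratio after freezing indicates greater reliance on IP6. A proportional fall in every reaction instead suggests a general loss of active cores.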